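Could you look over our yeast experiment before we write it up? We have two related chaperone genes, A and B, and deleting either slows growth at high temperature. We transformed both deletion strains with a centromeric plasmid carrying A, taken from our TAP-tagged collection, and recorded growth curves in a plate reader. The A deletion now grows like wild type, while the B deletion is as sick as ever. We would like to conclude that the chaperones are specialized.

Your only version of A carries a TAP tag. That addition could leave A capable of its normal work but unable to take on B's, so complementing its own deletion does not validate the failure in the other strain.

Clone untagged A and B with matching backbones, promoters and terminators. The selectable marker will identify carriers. Transform each deletion with these plasmids, empty vector or A-TAP, and grow them beside wild type carrying empty vector. Compare each curve with both the empty-vector deletion and wild type. Blot with antibodies against the chaperones to check for unequal dose.

If untagged A restores growth without B, it can substitute at that level. You have evidence of a B-specific function if untagged B works while untagged A fails, despite adequate expression and complementation of its own deletion. Assess the opposite direction and other stresses independently.

Tags often make no difference, and the limited evidence for this problem comes from another system. These transformations will show whether it affects yours. Meanwhile, restrict your claim to A-TAP.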